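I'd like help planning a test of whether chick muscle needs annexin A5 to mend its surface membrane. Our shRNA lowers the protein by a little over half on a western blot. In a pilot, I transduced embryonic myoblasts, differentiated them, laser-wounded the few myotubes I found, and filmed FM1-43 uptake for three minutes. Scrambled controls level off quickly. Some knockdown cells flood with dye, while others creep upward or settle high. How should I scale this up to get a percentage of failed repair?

Base that percentage on which cells are gone an hour after wounding. Partial depletion probably leaves different amounts of protein in different myotubes, and about half the short traces may be unclassifiable. Those cells can die later, so counting only the flooded ones can understate the defect. Forcing a cutoff merely hides the uncertainty.

1. Check fusion first, since annexin depletion could explain your scarce myotubes. If it is impaired, transduce about eight hours after starting differentiation.
2. Measure knockdown in myotubes by immunofluorescence. Your blot includes unfused myoblasts.
3. Plate on gridded glass. Photograph each field, record its grid code, and number the targets and some neighbors that you will leave unwounded.
4. Wound the targets in succession in 2 mM calcium, over about one square micrometer, at a dose most controls survive.
5. Image every one to two seconds for a few minutes. Using boundaries from your own controls with and without calcium, call low plateaus repaired, large continuing rises unrepaired, and the rest undetermined.
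6. Photograph each field one hour after wounding. Score every numbered cell as attached or missing, whatever its trace showed. Never discard a cell because it has vanished, since that is your outcome.
7. Divide missing wounded cells by all wounded cells. Compare knockdown with scrambled controls, aiming for about 100 cells per condition across five independent experiments, and report the dye categories alongside.

Detachment only stands in for death, and results are mixed between labs, so validate it in your chick cultures. Confirm that unwounded neighbors stay in both groups, apply a viability dye to remaining cells, and see whether clearly unrepaired traces predict loss. The endpoint is unsuitable if knockdown weakens adhesion or dead cells stay stuck, and it won't reveal slow but successful repair. Finally, confirm specificity with a second shRNA or a rescue.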